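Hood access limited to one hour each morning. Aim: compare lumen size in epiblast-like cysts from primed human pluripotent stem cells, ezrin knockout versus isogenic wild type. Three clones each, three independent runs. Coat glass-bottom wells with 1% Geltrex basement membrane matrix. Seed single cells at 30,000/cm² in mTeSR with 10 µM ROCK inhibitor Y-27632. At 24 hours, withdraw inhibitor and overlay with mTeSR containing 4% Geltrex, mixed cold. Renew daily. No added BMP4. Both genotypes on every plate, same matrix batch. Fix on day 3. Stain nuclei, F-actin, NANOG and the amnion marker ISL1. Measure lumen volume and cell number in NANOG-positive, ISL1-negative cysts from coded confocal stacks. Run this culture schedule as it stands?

The main thing your schedule has to deliver is enough cysts that are still epiblast-like on day 3. Primed cells can form squamous, amnion-like cysts without added BMP4, so leaving it out doesn't settle that. However, that tendency is favoured by a soft, thick gel bed combined with an overlay. Your 1% coat is a thin film on rigid glass, and with mTeSR renewed daily over a short culture, I would expect mostly pluripotent cysts. NANOG and ISL1 will identify exceptions, including any excess in the knockout that could skew which cysts you measure.

Survival and lumen formation come next. At 30,000/cm², cells start roughly 60 µm apart, close enough to form small clusters during 24 hours in Y-27632. Withdrawing it then restores the ROCK signalling relevant to ezrin and apical tension, just as the overlay supplies matrix around the clusters. The remaining 48 hours or so should allow lumens to open while limiting crowding and fusion.

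The overlay is too dilute to set as a solid gel, but it only needs to deposit matrix on the cells. Mixing it cold prevents premature clumping, and daily renewal replenishes it. Every sterile step also falls at a 24-hour interval, so none requires a second hood visit that day.

Finally, the knockout might have smaller lumens simply because its cysts contain fewer cells, but your cell counts let you compare like with like. Shared plates, one matrix batch and coded stacks cover the main technical biases, while three clones across three runs let you judge the genotype effect against clonal and run variation.

Yes, run the schedule as it stands.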